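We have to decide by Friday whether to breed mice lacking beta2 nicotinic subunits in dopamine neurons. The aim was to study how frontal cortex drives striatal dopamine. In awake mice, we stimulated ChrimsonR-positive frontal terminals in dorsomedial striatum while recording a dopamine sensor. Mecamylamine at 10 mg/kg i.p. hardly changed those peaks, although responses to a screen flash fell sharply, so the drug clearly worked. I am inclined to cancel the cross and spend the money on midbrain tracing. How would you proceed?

Postpone the cancellation until you have blocked the receptors locally. Your flash control validates the injection only for sensory responses. Dopamine driven by terminal stimulation can withstand that systemic dose and still fall by more than half when the drug is delivered at the fiber tip. Peripheral effects limit higher doses, and dimmer light is not a proven remedy.

Fit mice with optofluid cannulas so that you can stimulate, record and infuse at one spot. Take about 7.5 minutes of baseline with a stimulus every 30 seconds. Deliver fresh, filtered mecamylamine, 2 µg/µL in sterile saline, at 0.06 µL/min for about 10 minutes, and record again. Run saline in the same animals on counterbalanced days, and compare 100 × post-infusion peak / baseline peak between treatments.

If the drug clearly removes more than saline does, the cross still has a rationale. Before paying for it, confirm that evoked acetylcholine survives the infusion, because concentrated mecamylamine can also block NMDA receptors and its specificity here is unsettled. A residual peak alone would not establish a midbrain route.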